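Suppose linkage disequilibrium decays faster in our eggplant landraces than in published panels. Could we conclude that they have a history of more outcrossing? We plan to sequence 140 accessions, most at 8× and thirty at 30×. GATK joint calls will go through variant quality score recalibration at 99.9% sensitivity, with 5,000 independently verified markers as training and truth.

That inference passes through a filter calibrated on examples that someone else's assay approved. If your assay handles some of them badly, keeping nearly all means relaxing the standard for everything else.

Your tranche can lose only five markers. Any further badly called ones would hold the cutoff down, probably admitting false SNPs whose weak correlation with nearby sites mimics recombination. You could infer outcrossing from noise. This rests on indirect evidence in tomato, so treat it as a possibility to test in eggplant.

Before interpreting the curve, hard-filter the verified markers on your own callset's annotations, removing QD < 2, FS > 60, MQ < 40 or SOR > 3. Recalibrate the raw calls with what remains as both training and truth. Then, in the thirty deep samples, compare decay for the SNPs unique to each run with that for hard-filtered, completely called SNPs. If the marker list is to blame, those unique to the original run should decay fastest, and you should base any claim on the cleaned run.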